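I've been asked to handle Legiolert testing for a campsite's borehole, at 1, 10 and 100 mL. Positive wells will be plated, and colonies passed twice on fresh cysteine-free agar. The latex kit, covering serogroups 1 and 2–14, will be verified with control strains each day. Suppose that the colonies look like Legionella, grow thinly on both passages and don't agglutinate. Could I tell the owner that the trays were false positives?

A dead latex reagent would be most people's first thought, but the daily controls cover that.

I'm less comfortable with the shape of the inference: most members of a group have these traits, so anything without them is an outsider. That reasoning fails repeatedly on the same unusual members, and nothing downstream reveals it. I remember that small immune cells from tumours carry real proton currents so slight that the normal acceptance criteria would probably reject many recordings. The channel has to be identified by other properties.

My acceptance criteria are the plates and the latex. If this borehole holds an atypical strain, I'd be reassuring the owner about water that contains L. pneumophila.

And such strains exist, though their frequency and the explanation are unknown. They grow slowly and sparsely without cysteine and react with neither latex, so the two tests can be wrong about the same isolate. My second passage addresses nutrient carryover but can't settle identity.

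I would record "presumptive L. pneumophila, identification pending". Then I'd pellet 1 mL of well fluid at 13,000 × g for two minutes, resuspend in 200 µL of water, heat at 95°C for ten minutes, and put 1 µL into a 10 µL mip qPCR. Duplicate MALDI-MS with a score above 2.00 would also serve. I'd say "false positive" only if the other positive wells, across all three volumes, failed species-level confirmation too.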